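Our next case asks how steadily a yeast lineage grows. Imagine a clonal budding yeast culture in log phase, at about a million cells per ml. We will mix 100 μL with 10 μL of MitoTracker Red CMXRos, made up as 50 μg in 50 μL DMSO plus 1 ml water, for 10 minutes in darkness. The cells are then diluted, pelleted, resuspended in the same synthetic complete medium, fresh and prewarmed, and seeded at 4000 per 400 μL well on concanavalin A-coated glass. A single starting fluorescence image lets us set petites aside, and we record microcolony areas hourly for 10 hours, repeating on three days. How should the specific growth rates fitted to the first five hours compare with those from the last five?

Log-phase cells returned to the same warm medium have little reason to lag, so the main question is whether staining slows the early hours. The working dye solution is about 90 μM, giving about 8 μM on the cells with a harmless 0.4% DMSO. That is well above the tens to hundreds of nanomolar usual for mammalian cells, for which the dye was developed. Because it accumulates in mitochondria and binds thiols, washing will not remove it all, and an injury that faded as it was diluted would make growth appear to accelerate.

However, mammalian dose limits transfer poorly. Yeast actively export rhodamine-like dyes and, assuming the usual glucose medium, obtain most of their ATP by fermentation. Even petites commonly grow at roughly three quarters of the normal rate. A substantial slowdown would therefore require severe mitochondrial impairment, such as disrupted protein import, lasting for hours. A ten-minute pulse in darkness, followed by washing and only one fluorescence exposure, is more likely to have a small effect. An unstained well handled identically would reveal one.

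Area measurement also assumes that colonies remain flat and separate. At a doubling time of roughly 90 minutes, each founder gives about 10 cells at five hours and 100 at ten. The largest colonies may begin to pile up or touch neighbours, slightly lowering late estimates, so fits should end when that happens. Nutrients will not run out, since the final density is only about a million cells per ml, the same as in the starting culture.

The two periods should give approximately the same specific growth rate, roughly 0.35 to 0.45 per hour at 30°C, with log area close to a straight line. Individual early fits will be noisier because they rest on a few budding cells, but a large systematic shift is not expected.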